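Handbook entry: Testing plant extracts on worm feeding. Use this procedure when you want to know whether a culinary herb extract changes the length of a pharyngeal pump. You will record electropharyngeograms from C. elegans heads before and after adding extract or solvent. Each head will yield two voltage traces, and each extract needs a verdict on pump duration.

1. Mark E, R and the later, small r spike blind to treatment. With nemadipine-A in paced wild type, E-to-R can miss lengthening seen on video, and limited evidence suggests E-to-r catches it.
2. Compare both intervals on identical pumps, because labs disagree and the mismatch is unestablished for extracts.
3. Log unclear r spikes as missing, since substituting R would hide any gap.
4. If R-to-r changes, report E-to-r too. Otherwise keep E-to-R. If neither changes, test a stronger or longer treatment before giving a negative verdict.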